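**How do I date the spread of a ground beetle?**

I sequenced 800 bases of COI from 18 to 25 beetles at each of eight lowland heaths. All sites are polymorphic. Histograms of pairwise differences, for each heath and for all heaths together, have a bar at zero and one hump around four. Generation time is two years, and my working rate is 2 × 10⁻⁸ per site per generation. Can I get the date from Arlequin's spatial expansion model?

**Best answer:** Yes, the standard analysis suits these data.

That model gets into trouble when a distribution has two peaks away from zero, as successive expansions can produce. It has room for only one, so τ tends to follow the dominant peak even though the fit test may pass. You describe a single hump in the same position at every heath and in the combined sample, where a peak lost by chance from individual sites would usually show up. Your bar at zero reflects recent local ancestry, which the model already allows for. You therefore have no reason to simulate successive expansions.

1. Enter each heath as its own sample. All eight qualify, since they are polymorphic and have at least ten sequences.

2. Run the mismatch analysis under the spatial expansion model, with 1,000 bootstrap replicates.

3. Read the goodness-of-fit test, and lay the expected curve over the observed one to see that it follows your hump.

4. Wherever the model fits, record τ and its 95% bootstrap interval.

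5. Convert with years = τ × g/(2μL), where g is generation time in years, μ is the rate per site per generation, and L is sequence length. For you, 2μL is 3.2 × 10⁻⁵, so each unit of τ represents 62,500 years. A τ of 4 would mean 250,000 years. Convert both ends of each interval in the same way.

6. Repeat the conversion with the lowest and highest rates you can defend, and report the range across heaths and rates.

Give that last step the most care, because the date scales inversely with the rate, and halving μ doubles the age. State in your report that the estimate rests on one mitochondrial locus.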